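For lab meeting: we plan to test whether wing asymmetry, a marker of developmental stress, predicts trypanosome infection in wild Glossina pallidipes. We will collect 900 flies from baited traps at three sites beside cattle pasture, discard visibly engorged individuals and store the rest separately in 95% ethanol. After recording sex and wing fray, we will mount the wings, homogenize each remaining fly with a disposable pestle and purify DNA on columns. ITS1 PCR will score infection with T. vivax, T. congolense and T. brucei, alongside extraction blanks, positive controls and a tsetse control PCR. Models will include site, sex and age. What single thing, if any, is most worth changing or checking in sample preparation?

The preparation has to deliver a measurable pair of wings and a PCR result that means the fly was infected. Ethanol preserves both wing venation and DNA, and separate storage, disposable pestles and blanks address carryover. Whole flies contain PCR inhibitors, including eye pigments and haem, but columns remove most of these and the tsetse control will reveal serious failures. None of this calls for a change.

The harder issue is where the amplified DNA comes from. A whole-fly homogenate includes the gut, and flies beside pasture are likely to have fed on cattle, some carrying trypanosomes. Most ingested trypanosomes never establish, yet their DNA can remain detectable for days, especially with a multicopy target such as ITS1. Discarding engorged flies removes only the freshest meals. Baited traps do favour hungry flies, but tsetse feed every few days, so even a flat abdomen can hold residue from an infected meal.

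That distinction bears directly on the hypothesis. Developmental stress would presumably affect whether parasites establish, whereas a positive from meal residue records only what the fly recently bit. Because established infections are usually uncommon, such positives could be a substantial share of the total and pull a real association toward zero. Adjusting for site, sex and age cannot undo this, and every control would look normal because the DNA is really there.

Anatomy offers a practical separation. T. vivax develops in the mouthparts and T. congolense matures there, so a positive proboscis is much better evidence of established infection, although traces from recent feeding remain possible. T. brucei matures in the salivary glands and would be scored less reliably, but mature infections are typically too rare for 900 flies to support a separate analysis anyway.

The change most worth making is therefore to stop homogenizing the fly whole, which risks masking an association by counting exposure as infection. Remove the proboscis with decontaminated instruments, extract it separately as the primary sample, and keep the body in ethanol.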